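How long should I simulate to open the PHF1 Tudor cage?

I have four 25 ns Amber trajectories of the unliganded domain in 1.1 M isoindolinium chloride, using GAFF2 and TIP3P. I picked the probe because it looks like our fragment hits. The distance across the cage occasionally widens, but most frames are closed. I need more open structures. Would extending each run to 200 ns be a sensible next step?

Look at the probes before spending that time. Mostly closed frames are normal, but isoindolinium can π-stack in this force field even though it is a cation, probably helped by chloride screening. Longer runs would then just keep exposing your cage to too little free probe.

Use your existing trajectories to calculate cluster sizes and the radial distribution of ring centres around one another. A tall peak between 3.5 and 6 Å, together with long-lived stacks, is your signal to rebuild.

Add a zero-charge dummy atom held at the centre of the benzene ring. Between dummies, use Lennard-Jones ε = 0.0001 kcal/mol and Rmin = 12 Å, written as 6 Å in the frcmod radius column. That makes close stacking prohibitively expensive. Use ParmEd's changeLJPair to switch off the dummy's interaction with every other type, or you will drive the probe away from the cage too.

After rerunning, check that the peak has gone and the tail sits near one, then discard the mixing period. This is a lightly tested modelling fix that says nothing about real solutions, and it can stop probes from sharing a pocket.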